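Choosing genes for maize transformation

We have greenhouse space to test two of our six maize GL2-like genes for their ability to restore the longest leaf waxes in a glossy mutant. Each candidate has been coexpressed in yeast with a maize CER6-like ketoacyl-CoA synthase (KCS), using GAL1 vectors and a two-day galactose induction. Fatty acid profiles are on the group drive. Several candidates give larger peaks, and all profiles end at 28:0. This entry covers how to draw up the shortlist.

Retest the candidates before ranking them. A maize pair that only raises existing products after galactose induction can make 30:0 under constitutive expression, so ranking by the present peaks could discard the gene you want.

1. Put the KCS and each candidate behind the GPD (TDH3) promoter on high-copy plasmids. This is the supported starting point for maize proteins, although galactose induction can work for Arabidopsis pairs.
2. Transform a wild-type diploid with its native elongase intact. Haploids lacking ELO3 can fail to show extension even under GPD. Whether deletion or ploidy is responsible is unresolved.
3. Include empty-vector, KCS-only and accessory-only controls, with three replicates of everything. These show what the host and each protein contribute.
4. Grow in selective glucose medium at 30°C for 72 hours. Together with step 1, this is the change that matters most. Adopt promoter, sugar and time as a set, because their individual effects are unknown.
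5. Run standards for 30:0 and longer products at trace levels. A missing peak means little if you could not have detected it.
6. Record total very long chain fatty acids and longest product separately. Count a candidate as extending chains only when the pair makes a longer product absent from every control.
7. Repeat in a second diploid strain, since the host can affect the outcome. Give greenhouse priority to candidates that extend in both.
8. List the others as "no extension detected", with promoter, medium, time and host. Keep them in reserve, because even confirmed expression does not make a negative conclusive.

The shortlist remains a prediction. Extension in yeast may rely on host components and does not prove binding. Yeast may also stop at 30 carbons where maize reaches about 34, so the complemented plants must settle each gene's function.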